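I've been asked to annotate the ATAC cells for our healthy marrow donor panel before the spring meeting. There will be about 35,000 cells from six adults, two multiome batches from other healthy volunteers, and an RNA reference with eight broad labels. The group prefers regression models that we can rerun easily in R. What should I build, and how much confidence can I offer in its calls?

My habit would be to regress on peaks. In healthy human marrow, though, transfer through a multiome bridge gets broad types wrong more often with peaks than with gene activity, in both partial least squares (PLS) and Seurat. With gene activity the two have similar error, so PLS will suit the group fine. The input is the choice that matters.

First I'll pool fragments by gene for bridge and query, using one annotation and the same normalization. I'll take the gene body plus 2 kb upstream, which is simply the convention.

Next I need eight response columns, with +1 where a reference cell has that label and −1 elsewhere. I'll fit PLS on reference RNA, starting at eight components, apply it to bridge RNA, and rescale the scores as Φ-Space does. They stay continuous. A second PLS model learns those scores from bridge gene activity. I'll run that on the query, rescale again, and take each cell's top label.

Is this sure to work? No. The advantage holds for broad types in this tissue, but it isn't established across other references, deeper sequencing or standalone scATAC-seq queries. My PLS settings are serviceable without being proven best. Even the reason is unsettled: pooling sparse counts probably cuts noise, though peaks might catch up with tuning or more bridge cells.

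Our two batches let me check locally. I'll label both from RNA with the reference's eight names, use one as the bridge, and predict the other from ATAC alone with each input. The cells and reference stay fixed, and then the batches trade roles. Error for each type, and the mean across types, will tell me which input serves us better, though not why.

If peaks consistently tie or win on our labels, I can use them. Otherwise, the annotation I bring to the meeting will come from gene activity through the bridge.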